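A biochemist whose reaction stops without a protein naturally assumes that the protein's chemistry was needed. Yet a truncated version of the enzyme HUWE1, which links ubiquitin molecules into chains, can depend on a ubiquitin carrier that is incapable of carrying any. Its presence helps in some unknown way.

A physical chemist can be similarly misled. Acid and base, piped into a shallow well to switch a soap-like compound on and off, set up swirls that seem due to that compound. Keep the feeds but prevent it from forming, and swirls still appear, possibly through buoyancy.

The mechanisms differ, but in both an intervention does more than the one thing intended.

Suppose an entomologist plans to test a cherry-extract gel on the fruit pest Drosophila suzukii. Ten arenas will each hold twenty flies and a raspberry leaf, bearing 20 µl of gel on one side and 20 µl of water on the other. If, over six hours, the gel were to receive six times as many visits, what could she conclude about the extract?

Her intervention also does two things, and her comparison lumps their effects together. The extract is the intended chemistry. The enduring bead of gel comes with it, like the idle carrier protein or the flowing feeds. She could conclude that flies prefer the bead to water, but crediting the extract might invent an attractant.

Water can be a very low bar. In the laboratory, plain agar with no food value draws several times as many visits from these flies, and holds them much longer. She should offer her bait directly against an equal bead of agar, without sugar or dye, that lasts all six hours. Further arenas should compare agar with water, to gauge the bead's own appeal. Unless the bait beats agar, attraction to the extract remains unshown.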